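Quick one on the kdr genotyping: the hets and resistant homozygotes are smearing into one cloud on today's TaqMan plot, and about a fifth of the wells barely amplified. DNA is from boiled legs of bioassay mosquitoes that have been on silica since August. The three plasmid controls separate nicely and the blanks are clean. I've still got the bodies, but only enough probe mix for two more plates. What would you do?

I'd re-extract from the bodies. With good plasmids and clean blanks, the likely problem is scarce or inhibited DNA from the boiled legs. Use columns or a Livak extraction on the head and thorax, since sperm in a mated female's abdomen can confuse calls, and recover in 30 to 50 µl.

First check today's amplification curves, if you have them, as calling at an earlier cycle sometimes separates the clusters.

Then spend about 24 wells on six troublesome samples, each as neat boilate, fivefold diluted boilate and new extract, plus controls. If dilution helps, it's inhibition and you can simply dilute the rest. Otherwise, use new extracts at similar concentrations, including a known heterozygous mosquito if possible.

If clean DNA still gives one cloud, sequence a few before using more probe, as another variant may sit under it.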